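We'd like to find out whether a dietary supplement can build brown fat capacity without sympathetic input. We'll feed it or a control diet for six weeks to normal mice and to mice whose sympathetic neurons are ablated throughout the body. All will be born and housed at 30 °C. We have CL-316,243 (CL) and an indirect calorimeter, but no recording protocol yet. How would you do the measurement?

Most people would worry that cool housing recruits brown fat only in the controls, but lifelong warmth takes care of that.

I'd think instead about how much your ablation removes besides the input you care about. Cutting back a component with several duties can weaken them all, while the outcome is put down to just one. In cancer cells, a truncated DNA-methylating enzyme probably also loses its grip on other gene repressors. Drugs that leave methylation alone then activate a silent gene and get mistaken for demethylators.

The other duty of your nerves is to help the heart and lungs meet oxygen demand. The customary CL assay uses pentobarbital to keep mice still, and ablated animals probably can't offset its depression of those organs. They can show a large deficit with normal brown fat. I suspect that this could also conceal a gain from your supplement, which would then seem to require nerves.

Record the mice awake, therefore. Put each in its own cage at 33 °C for about 90 minutes, then inject saline to capture its reaction to handling. After a fixed settling interval, give CL subcutaneously at 1 mg/kg. Average expenditure over roughly 40–180 minutes, avoiding the injection spikes, and subtract the settled baseline. Wherever a group falls short, digest fresh brown fat with collagenase and compare its oxygen consumption with that of controls, before and after 1.25 µM CL.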